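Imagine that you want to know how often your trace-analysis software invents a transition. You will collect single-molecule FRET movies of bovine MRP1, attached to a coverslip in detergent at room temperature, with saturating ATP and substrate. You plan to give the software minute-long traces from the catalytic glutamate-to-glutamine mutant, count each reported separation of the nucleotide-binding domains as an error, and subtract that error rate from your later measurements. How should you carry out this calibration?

Begin by timing how long your supposed standard stays closed. Put the mutant and vanadate-treated wild type next to untrapped wild type, and get both the closed fraction and the closed lifetime for each.

Here is why. Under these conditions, the mutant really opens, after about 30 seconds on average, just as wild type does. It shuts again within seconds, so a short movie looks reassuring. Call those openings errors, and you will subtract away the very motion you came to measure. You may have seen a closed structure, but a structure has no clock in it. You may know that the mutation holds TmrAB shut for many minutes, but that does not carry over.

Could vanadate do the job? It is worth testing. It makes wild-type MRP1 more often closed, although we don't know that each closure lasts longer, and some transporters remain mostly open in it.

At the microscope, keep 5 mM ATP, 2 mM MgCl2 and 10 µM leukotriene C4 on all three samples. The vanadate sample also gets 1 mM orthovanadate, and it uses wild type because there must be hydrolysis before ADP can be trapped.

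Now turn the laser down and slow the camera, so that you watch for several untrapped closed lifetimes. With photostabilized dyes, 300 ms frames buy you around 100 seconds, some 25 times what you get at 25 ms. You pay by missing some quick transitions.

Next, separate drops that recover from bleaching, which never does. Measure the bleaching rate and subtract it from the overall rate at which high FRET ends. Report the molecules that never close, but don't fit them.

Then decide. A mostly open sample is out. A mostly closed sample with ordinary reopening tells you only where the closed peak sits. Calibrate your software on a sample only if it clearly outlasts untrapped wild type and stays shut through your traces.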